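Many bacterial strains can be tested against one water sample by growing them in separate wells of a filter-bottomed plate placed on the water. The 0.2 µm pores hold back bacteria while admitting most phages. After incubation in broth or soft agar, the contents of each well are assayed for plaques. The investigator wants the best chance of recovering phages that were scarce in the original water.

Make the top of every well airtight with adhesive PCR film before incubating, pressing on the rims and sparing the filters. A loose lid seems kinder to the bacteria, but it permits liquid loss that the water below does not reliably make good. The cost is reduced yield in broth and potentially complete failure in soft agar. Sealed wells still admit phages, since wicking is unnecessary, and they support enrichment even on aerobes. Compare starting and final volumes, and check any host that struggles under film using water spiked with a known phage.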